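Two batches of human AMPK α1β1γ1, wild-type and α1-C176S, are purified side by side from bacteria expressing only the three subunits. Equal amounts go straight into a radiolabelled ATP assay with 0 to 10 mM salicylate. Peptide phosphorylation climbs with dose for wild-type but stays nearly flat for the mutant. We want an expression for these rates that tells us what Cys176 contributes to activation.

Each batch is a mixture. Let f be the fraction phosphorylated on β1-Ser108, which stabilises the salicylate pocket. If P and U are the specific activities of phosphorylated and unphosphorylated enzyme at a given dose, the measured activity is

v = fP + (1 − f)U.

Without Thr172 phosphorylation, salicylate raises P much more than U. Wild-type autophosphorylates during expression, making f roughly a half or more, whereas C176S has f near zero. Even if the substitution changed neither P nor U, we would see

v(wild-type) − v(mutant) ≈ f(wild-type) × (P − U).

The gap therefore cannot establish a direct role for Cys176 until f is equal in both batches. Either dephosphorylate both, or incubate both with CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation level off. The second route works because the mutant remains activatable and then autophosphorylates Ser108. Repeat the titration on the matched proteins.

It also follows that untreated C176S supplies Ser108-unphosphorylated enzyme without a phosphatase. These starting fractions rest on limited evidence, so measure both sites before and after treatment, preferably by mass spectrometry.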